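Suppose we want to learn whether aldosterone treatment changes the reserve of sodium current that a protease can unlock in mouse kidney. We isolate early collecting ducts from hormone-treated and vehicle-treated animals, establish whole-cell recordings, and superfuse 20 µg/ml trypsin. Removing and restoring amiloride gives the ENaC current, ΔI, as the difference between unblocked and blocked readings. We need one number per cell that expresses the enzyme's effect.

Most people would divide the final plateau by the starting current. To see why that fails, write the current approximately as

ΔI(t) = B × [1 + d(t) + a(t)].

Here B is the current one minute before trypsin, d is fractional spontaneous run-up, and a is activation. Dividing by B removes the cell's starting level but leaves d. Moreover, a peaks around 3–5 minutes and then shrinks while d grows, so waiting trades signal for drift.

We therefore fix t at +3 minutes, cycling 4 µM amiloride every two minutes throughout, with complete washout. This gives

R = ΔI(+3)/ΔI(−1) = 1 + d(3) + a(3).

Separate cells given a mock exchange have a = 0, so their mean R estimates 1 + d(3). Hence

a(3) ≈ R − mean R(mock).

The drift cancels only if controls share the schedule, segment, and hormone treatment. Small B makes R noisy, so report absolute currents too. The result describes activatable current and does not count uncleaved channels. Because the timing comes from one laboratory, locate the peak in pilot recordings first.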